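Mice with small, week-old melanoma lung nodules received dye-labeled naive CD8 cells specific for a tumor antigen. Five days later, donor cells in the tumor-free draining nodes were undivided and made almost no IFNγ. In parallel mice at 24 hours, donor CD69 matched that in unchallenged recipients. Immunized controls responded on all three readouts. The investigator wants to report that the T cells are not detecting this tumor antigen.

IFNγ production requires recognition followed by differentiation. Ignoring expansion,

effector fraction ≈ fraction activated × fraction of those that differentiate.

A low product cannot reveal which factor failed. Established lung nodules can leave the first high and the second low, without growth or nodal invasion, making ignorance the wrong diagnosis.

CD69 at 24 hours estimates the first factor. Here it is at baseline, nothing divided, and the controls worked, so report ignorance as planned. Outcomes differ among laboratories and antigens, so recheck CD69 whenever the model changes.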